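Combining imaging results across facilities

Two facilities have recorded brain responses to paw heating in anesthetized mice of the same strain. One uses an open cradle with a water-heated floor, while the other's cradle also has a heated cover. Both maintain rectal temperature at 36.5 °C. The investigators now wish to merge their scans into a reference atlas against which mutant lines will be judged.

Such scans come from animals whose heat deficit is replaced largely through the belly. With floor heating alone, contact can reach a noxious 44–47 °C while the back remains near 35 °C, and warmer surroundings lessen the excess. Matching rectal temperatures therefore cannot establish matching sensory baselines.

Before pooling, reproduce each setup and measure skin contact over the pipes with probes calibrated inside the magnet. Where it exceeds about 39 °C, keep those scans separate and acquire reference data in an enclosure near 36 °C. Whether responses will change remains untested.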